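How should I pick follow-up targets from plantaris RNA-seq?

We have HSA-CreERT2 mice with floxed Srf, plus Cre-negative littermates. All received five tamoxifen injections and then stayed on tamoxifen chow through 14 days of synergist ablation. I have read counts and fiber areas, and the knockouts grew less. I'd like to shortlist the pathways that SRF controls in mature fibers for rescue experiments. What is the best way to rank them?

Best answer: Hold off ranking, because the chow may have widened your knockout. HSA is reliably fiber-specific only while satellite cells rest. Their differentiating progeny turn it on and can apparently recombine, probably before fusing. Impaired fusion alone can reduce growth, blunt Akt signaling and increase fibrosis, so your top pathways could reflect a progenitor defect.

Build the shortlist from a new cohort:

1. Inject daily on days −18 to −14, operate on day 0, and give no further tamoxifen.
2. Confirm deletion in unoperated muscle.
3. Measure Srf restored inside fibers by in situ hybridization. Estimate the unrecombined nuclear fraction as 1 − e × N0/N1, with e the initial deletion efficiency and N0 and N1 the sham and overloaded nuclei per fiber. Substantial restoration makes absent effects inconclusive.

Relabel your current dataset as deletion in fibers plus differentiating progenitors.

The evidence is indirect and labs report mixed results, so test sorted myogenic cells, including differentiating ones, on days 3–7. Tamoxifen-dependent recombination in the new cohort calls for a longer washout.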